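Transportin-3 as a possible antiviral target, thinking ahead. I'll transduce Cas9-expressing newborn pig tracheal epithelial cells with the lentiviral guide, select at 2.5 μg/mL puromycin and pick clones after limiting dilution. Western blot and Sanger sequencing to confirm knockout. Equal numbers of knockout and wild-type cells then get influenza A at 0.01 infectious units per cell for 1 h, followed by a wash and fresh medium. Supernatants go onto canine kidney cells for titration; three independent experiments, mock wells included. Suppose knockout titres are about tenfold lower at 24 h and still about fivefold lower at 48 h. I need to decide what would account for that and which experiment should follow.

At 0.01 infectious units per cell, your titres sum several rounds of infection, so a modest defect in each round could compound to tenfold by 24 h. The narrowing at 48 h fits slower spread, with the wild type approaching its plateau as it runs out of cells. It doesn't tell you which step is affected.

The main alternative is that you picked an unusual clone. Sequencing and the Western confirm loss of transportin-3, but they don't exclude off-target edits or inherited differences in sialic acid or interferon tone. Clonal variation can shift titres severalfold, so this matters if the result comes from one clone, and much less if independent clones agree.

Poor growth of the knockout could also lower yield, since transportin-3 imports splicing factors. But you start with equal cell numbers, and explaining a tenfold gap within a day would take major cell loss or sickness, which your mock wells should reveal. A small growth lag wouldn't be enough.

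The likeliest explanation is that transportin-3 supports efficient influenza replication without being essential. I'd next re-express guide-resistant pig transportin-3 in the knockout and repeat the growth curve alongside empty-vector knockout cells, a non-targeting control and a second clone. Restored titres would tie the effect to the gene.

In those same lines, run a synchronized single-cycle infection to locate the delay. Measure binding at 4 °C, uptake at 30 to 45 min, M1 dispersal and incoming NP reaching the nucleus over roughly 1 to 3 h with cycloheximide, and viral RNA and protein at 4 to 8 h without it. Normal uptake with delayed M1 dispersal would point to fusion or uncoating, whereas normal dispersal with cytoplasmic NP would point to nuclear import. Before calling it a drug target, check that partial depletion also lowers titres while sparing the cells.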